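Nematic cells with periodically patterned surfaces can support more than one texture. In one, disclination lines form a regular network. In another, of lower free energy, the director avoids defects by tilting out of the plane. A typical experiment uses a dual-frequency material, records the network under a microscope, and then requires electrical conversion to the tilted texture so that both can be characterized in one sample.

The telling detail is that the network persists without a field despite its higher energy. A barrier protects it, and turning the bulk director upright at low frequency need not carry the cell over that barrier. Portions of the network may therefore reappear when the drive ends.

A dual-frequency material offers a way to disturb the lines themselves. Although its dielectric anisotropy vanishes at crossover, driving near that frequency excites strong director fluctuations. Determine the crossover at the working temperature, then sweep downward across it at constant, moderate voltage. For a crossover near 1.7 kHz, use 8 Vrms from 5 kHz to 1 kHz, allowing tens of seconds. Follow with a hold between 100 Hz and 1 kHz, and remove the voltage once the sample is mainly vertical and line-free. Thicker cells need somewhat more voltage.

The cause of the fluctuations and the ideal sweep rate remain unsettled. Assess the outcome after relaxation, over repeated cycles, both with and without polarizers, and lengthen the sweep if periodic fragments persist. Lines required by defects in the anchoring pattern cannot be removed this way.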